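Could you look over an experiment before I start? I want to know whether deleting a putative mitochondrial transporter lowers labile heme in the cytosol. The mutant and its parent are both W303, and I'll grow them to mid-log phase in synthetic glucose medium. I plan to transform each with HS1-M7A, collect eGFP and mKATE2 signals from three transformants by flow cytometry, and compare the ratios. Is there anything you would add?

Add the high-affinity sensor, HS1. M7A's familiar 20-60% occupancy comes from S288C derivatives, whose HAP1 is defective. W303 has functional Hap1, so expect M7A below 5% and HS1 near 70%, although those figures rest on little evidence. A nearly empty M7A could miss your phenotype entirely.

1. Confirm that mutant and parent share the same HAP1 allele.
2. For each sensor, prepare an empty reference by growing cells for 14-16 hours in 500 μM succinylacetone.
3. Prepare full references with 100 μg/ml digitonin, 1 mM ascorbate and 50 μM hemin for 30 minutes at 30 °C, then wash.
4. Read the untreated parent on two days. With R as eGFP/mKATE2, occupancy is (R − R_empty)/(R_full − R_empty).

Keep M7A if it clears both limits by more than replicate noise. If it is at its floor and HS1 is well loaded, your parent is normal, and HS1 is the one to try. Its advantage is only inferred from that baseline, so test it with lower succinylacetone doses. Once it registers partial depletion, use it on the mutant.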